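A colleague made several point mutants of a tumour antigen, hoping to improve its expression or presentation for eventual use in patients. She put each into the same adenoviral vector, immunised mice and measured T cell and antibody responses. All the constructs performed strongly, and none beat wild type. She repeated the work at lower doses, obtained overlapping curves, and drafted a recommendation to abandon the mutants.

The recommendation is premature, because these data support a tie only for adenovirus in mice. The titration feels like a safeguard, but dilution may simply transduce fewer cells, each still producing enough antigen to cover for an inferior design. That explanation is unproven, and how much can be hidden is unknown, so she should test her own panel under leaner conditions.

The priority is a comparison with wild type in a weaker format. She could start with an intramuscular prime and boost of 1.5 µg mRNA in lipid nanoparticles, or 5 µg protein in squalene emulsion if only antibodies matter. A pilot should place wild type above background but clearly below its adenoviral response. About ten mice per group is a reasonable start, with results expressed as mutant-to-wild-type ratios and confidence intervals. Mutants aimed at antigen-presenting cells also need testing in human dendritic cells.

She should retain reproducible winners that are no worse in the intended vector, and abandon a mutant once the sensitive tests also exclude a worthwhile gain.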